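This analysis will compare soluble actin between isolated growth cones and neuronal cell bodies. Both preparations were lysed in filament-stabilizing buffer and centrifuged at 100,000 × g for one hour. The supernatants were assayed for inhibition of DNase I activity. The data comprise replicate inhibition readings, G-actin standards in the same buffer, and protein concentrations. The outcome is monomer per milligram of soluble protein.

We will read actin amounts from the linear range of the standard curve, divide by soluble protein, and compare the two sources across independent preparations.

When DNase I is used to stain fixed cells, binding to mitochondria and filament pointed ends distorts regional comparisons, and sister cells extracted alive are needed to measure that residual. In these samples, ultracentrifugation pelleted the organelles and filaments before the enzyme was added. We will therefore use the standard calculation with no residual correction.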